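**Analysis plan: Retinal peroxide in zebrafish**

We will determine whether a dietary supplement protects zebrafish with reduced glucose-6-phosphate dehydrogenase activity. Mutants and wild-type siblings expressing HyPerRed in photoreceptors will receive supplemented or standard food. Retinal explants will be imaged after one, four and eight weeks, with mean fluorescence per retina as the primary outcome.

A time point will enter analysis only if every genotype and diet group exceeds sensorless background and brightens with added peroxide. Long-lasting redox impairment may extinguish the sensor more than age does, which could be mistaken for protection. This possibility rests on limited evidence from another species, so we will test it at each sampling. Dark retinas will be counted per group as unmeasurable and never entered as zeros. At eight weeks, reserved eyes will provide an independent damage endpoint, calculated as photoreceptor-layer 4-hydroxynonenal staining divided by a validated structural stain.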